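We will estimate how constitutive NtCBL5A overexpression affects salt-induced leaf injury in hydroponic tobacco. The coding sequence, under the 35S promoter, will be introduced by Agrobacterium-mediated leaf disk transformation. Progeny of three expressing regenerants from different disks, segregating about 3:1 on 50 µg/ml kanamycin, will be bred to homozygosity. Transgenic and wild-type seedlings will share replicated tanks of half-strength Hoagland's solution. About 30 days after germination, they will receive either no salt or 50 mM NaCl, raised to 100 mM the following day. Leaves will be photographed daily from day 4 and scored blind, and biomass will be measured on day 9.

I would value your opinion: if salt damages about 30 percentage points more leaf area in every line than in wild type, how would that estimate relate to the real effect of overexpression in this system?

Leaf disk transformation relies on tissue that accepts Agrobacterium, regenerates into fertile and largely normal plants, and passes on inserts predictably. Tobacco is among the species on which the method was developed, and it has these properties. Although allotetraploid, it shows disomic inheritance, so 3:1 segregation retains its usual meaning of one active locus, possibly containing linked copies.

An insertion or a tissue culture mutation could nevertheless disrupt a native gene and make a line sensitive to salt. With one line, that would be a serious alternative. Here, regenerants from different disks represent independent events, so three separate accidents would each have to increase injury by about the same large amount. That is very unlikely, particularly because tobacco's duplicated genes buffer many disruptions and unlinked changes can segregate away during breeding. Such effects are more likely to add modest scatter among lines than a shared 30-point shift.

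A difference common to all the transgenics would escape that argument, such as exposing only those seedlings to kanamycin before the trial. Homozygous seed needs no selection, however, and the resistance marker itself has no evident route to severe salt injury. Shared tanks equalize the root environment, while the unsalted plants would reveal any spontaneous lesions or stunting large enough to complicate the comparison.

The estimate should therefore be close to the real effect: constitutive NtCBL5A overexpression increases injured leaf area by about 30 percentage points, within sampling error, at this age and scoring time under 100 mM NaCl. There is no reason to expect substantial bias in either direction. The figure applies to the expression levels these 35S lines achieve, and does not by itself establish what the native gene does at its normal level.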